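Someone calling deletions in a single cell's genome would naturally assume that one contradictory read exposes an artefact. In fact, alignment mistakes make occasional reads from real deletions look intact, and requiring complete agreement sacrifices many of them. In general, when true cases can lack a required feature, counting the passes underestimates how many there are.

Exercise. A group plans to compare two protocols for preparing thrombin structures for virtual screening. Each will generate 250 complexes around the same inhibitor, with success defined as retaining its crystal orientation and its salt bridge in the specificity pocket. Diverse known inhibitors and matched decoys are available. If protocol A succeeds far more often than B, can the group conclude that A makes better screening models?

Solution. The group is counting passes too. A lost salt bridge condemns a complex just as one read condemns a deletion, so B's useful pockets may be undercounted. The result would show only that A preserves the pose more often.

In class A GPCRs, pose does not reliably predict screening: flipped or contact-deficient complexes can win, probably because their pockets suit other ligands, and near-native ones can lose to the crystal. For a protease, this is grounds for a check.

From each protocol, retain about 25 complexes on docking and protein quality, regardless of pose. Cluster their interaction fingerprints, starting at Jaccard distance 0.6, and take every cluster's top scorer, including singletons. Compare these and the crystal on early recovery of inhibitors, confirming any advantage on a reserved set.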